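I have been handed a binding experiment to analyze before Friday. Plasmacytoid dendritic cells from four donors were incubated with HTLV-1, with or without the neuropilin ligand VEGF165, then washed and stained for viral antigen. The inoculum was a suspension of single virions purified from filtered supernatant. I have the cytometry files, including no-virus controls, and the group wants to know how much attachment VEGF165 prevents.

Can the competitor reach the virus? I would doubt it with intact infected cells, whose surface matrix may shelter virions and where a multivalent competitor like heparin can even promote adhesion. But these are purified single virions, with no matrix to hide in, so ordinary competition applies.

I will subtract the no-virus background and calculate percent inhibition for each donor as 100 × (1 − treated signal / untreated signal). I expect binding to fall, and I will report any consistent drop as inhibition of free-virion attachment.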